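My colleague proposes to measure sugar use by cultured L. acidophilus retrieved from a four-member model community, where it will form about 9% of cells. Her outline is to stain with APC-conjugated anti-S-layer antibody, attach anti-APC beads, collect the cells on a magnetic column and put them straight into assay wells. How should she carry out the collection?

Most people would simply rinse the column and trust the antibody. That leaves other live species among the captured cells, and their sugar use would be attributed to L. acidophilus.

She should wash the bead-bound sample, then incubate it in 0.25% (w/v) trypsin-EDTA at 37 °C for 15 minutes before loading. Fluorescence and magnetic capture persist, while carry-over falls, though not always to zero. I recommend proceeding with that amendment, a viability check, and purity checks by cytometry, plating and 16S sequencing.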